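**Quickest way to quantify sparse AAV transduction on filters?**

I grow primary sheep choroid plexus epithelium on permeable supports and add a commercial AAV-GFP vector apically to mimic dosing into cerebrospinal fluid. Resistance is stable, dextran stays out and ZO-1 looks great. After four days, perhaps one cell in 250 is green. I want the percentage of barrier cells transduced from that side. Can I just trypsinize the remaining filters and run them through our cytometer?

Keep them intact for now, because you need to know where the green cells sit. Primary cultures can have unpolarized cells on top of a perfectly tight sheet. These get the vector first and may expose receptors that polarized cells keep basolateral. At your frequency, they could account for everything. Cytometry and projections mix them in, and scoring just the top layer is worse.

1. Fix on the membrane, stain nuclei, ZO-1 and a cell outline marker, and mount with a spacer.
2. In fields picked beforehand, take confocal stacks from the filter to beyond the highest cell, stepping 1 µm or less.
3. Switch off the GFP display and map the monolayer, judging height locally because filters tilt.
4. Open every positive in XZ and YZ. This is the crucial step. An integrated cell has its nucleus among its neighbors' and shares their junctional belt. An overlying cell is above the belt, with monolayer underneath. List unclear cells and those at edges or gaps separately.
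5. Work out 100 × integrated positives / all integrated cells. Give the overlying count alongside, and recalculate with the unclear cells included.
6. Collect around 100 integrated positives for ±20% relative precision. If you find none in N cells, the approximate 95% upper limit is 300/N percent.
7. Dose unpolarized cells in parallel to confirm that the vector works and see how susceptible they are.
8. Before discounting overlying positives, test whether they were transduced in the sheet and then ejected. Compare overlying numbers on vector-free filters, image earlier days and look for green cells in apical washes. A shift from inside to above suggests extrusion, which an inhibitor such as JTE-013 may reduce.

Evidence for this artifact is only qualitative, comes from a different virus and tissue, and does not exclude extrusion. So compare your own integrated and all-cell percentages. If overlying cells contribute little, the cytometer is fine for later runs.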